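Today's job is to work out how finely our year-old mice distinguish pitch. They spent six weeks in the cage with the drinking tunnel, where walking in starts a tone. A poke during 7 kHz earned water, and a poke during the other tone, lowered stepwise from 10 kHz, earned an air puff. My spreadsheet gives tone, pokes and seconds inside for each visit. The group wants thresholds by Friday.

I doubt every trip was for water. Counting momentary visits as withholding would swell false alarms, depress d′ and exaggerate any hearing loss. I'll make a histogram of safe-visit lengths and, if a brief pokeless spike appears, fix a cutoff at its end before scoring. Everything shorter goes, for either tone, poke or no poke. Then I'll find where d′, the z-transformed withholding rate for punished visits minus that for safe visits, reaches 1. Some fast exits will be genuine escapes from the tone, so the group gets unfiltered thresholds too.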